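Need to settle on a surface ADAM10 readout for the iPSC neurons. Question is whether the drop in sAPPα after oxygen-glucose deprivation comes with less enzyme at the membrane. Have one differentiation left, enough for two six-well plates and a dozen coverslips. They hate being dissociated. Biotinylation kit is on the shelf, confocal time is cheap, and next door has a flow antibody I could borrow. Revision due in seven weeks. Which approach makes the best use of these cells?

I'd use surface biotinylation. The neurons stay attached, and the blot resolves mature ADAM10 without relying on a native epitope. Skip flow, since dissociation would select for the healthiest survivors.

Give one plate OGD and keep one as control, pooling pairs of wells for three samples each. At your sAPPα timepoint, save the medium for sAPPα and LDH, label with 0.5 mg/mL sulfo-NHS-SS-biotin for 30 minutes on ice, and quench. Blot inputs and pulldowns with a C-terminal ADAM10 antibody, adding APP for substrate loss and GAPDH to catch biotin entering damaged cells. Report surface relative to total mature ADAM10, noting the single differentiation.

Rehearse on a cell line first. Use the coverslips for MAP2 and cleaved caspase-3, with half stained live for ADAM10 as a backup. If that stain uses clone 11G2, trust a drop only if the blot agrees, since its epitope seems to become hidden on apoptotic T cells and might on injured neurons too.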